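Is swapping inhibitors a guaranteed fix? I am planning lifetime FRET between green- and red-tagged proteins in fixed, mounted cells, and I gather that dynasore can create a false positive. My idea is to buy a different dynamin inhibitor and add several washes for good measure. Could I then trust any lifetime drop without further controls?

No. Blocking dynamin another way is your best bet, but a different compound could bring its own background, and extra washing is not an established cure.

The known case is Mowiol-mounted MTLn3E cells with CXCR4-eGFP and CXCR4-TagRFP, where dynasore treatment brightens both channels and leaves about a third of the normal apparent donor lifetime. Far weaker contamination can still imitate a realistic interaction, so the absence of a dramatic drop proves little.

Run your replacement and its vehicle on empty wells, untransfected cells and cells with donor alone. Carry them through to mounting, recording lifetime and raw signal in both colours before fixation and at the end. You need no added light and an unchanged donor lifetime. Credit the washes only if they return treated donor-only cells to the vehicle value. Knockdown or dominant-negative dynamin avoids adding an inhibitor, though any approach needs confirmation that internalisation stops.

Make the swap, run those blanks, and use standard analysis against same-row donor-only wells once the compound passes.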